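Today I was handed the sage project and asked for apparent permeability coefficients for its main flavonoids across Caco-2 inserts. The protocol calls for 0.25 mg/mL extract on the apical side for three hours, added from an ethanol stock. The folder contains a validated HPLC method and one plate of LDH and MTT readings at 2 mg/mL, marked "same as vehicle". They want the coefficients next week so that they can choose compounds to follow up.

My coefficients will mean little if the membranes leak, and nobody has looked at 0.25 mg/mL. That eightfold margin could be illusory. Hydrophobic constituents might fall out of solution at 2 mg/mL but remain available to injure cells at my dose. MTT doesn't reassure me, since it can stay high for hours after leakage starts.

So I first need a three-hour LDH run in twofold steps from about 0.03 to 2 mg/mL, including 0.25. I'll dilute in ethanol, keep the final solvent constant, and calculate 100 × (treated − vehicle) / (full lysis − vehicle). My dose qualifies only if it and everything beneath it stay within 10%. Otherwise I'll move transport to a tested dose below the first failure.

I'll also spin cell-free mixtures gently and see whether the fraction of absorbance lost at 370 nm grows with dose, indicating precipitation. Spiking lysate with extract will check for assay suppression.

The evidence for such reversals is slim, so sage may be fine. I'll still assay LDH from the transport inserts before reporting any coefficient.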